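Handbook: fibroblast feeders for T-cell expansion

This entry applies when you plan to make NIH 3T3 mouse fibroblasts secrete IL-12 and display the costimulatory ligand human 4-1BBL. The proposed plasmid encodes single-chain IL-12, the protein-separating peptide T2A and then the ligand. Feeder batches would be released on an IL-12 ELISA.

1. Add ligand staining to the release test. In cultured B16-F10 melanoma cells, this order nearly eliminates mouse 4-1BBL surface staining while sparing IL-12 secretion. If your feeders behave likewise, ELISA would pass defective batches.
2. Transfect the construct, separate plasmids and empty vector at equal total DNA to get a benchmark and background.
3. At 48 hours, run intact-cell flow cytometry and ELISA. If both are low, check transfection.
4. If only ligand is missing, move it first and retest expression and function. If both are within about twofold of separate plasmids, proceed to a T-cell co-culture.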